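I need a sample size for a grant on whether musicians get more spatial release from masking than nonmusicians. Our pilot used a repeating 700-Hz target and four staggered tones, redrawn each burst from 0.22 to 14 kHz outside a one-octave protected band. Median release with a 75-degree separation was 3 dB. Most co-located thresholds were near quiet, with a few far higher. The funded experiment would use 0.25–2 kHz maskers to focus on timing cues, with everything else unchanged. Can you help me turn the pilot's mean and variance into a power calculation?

Collect a short pilot with the 0.25–2 kHz masker first, because neither your mean nor your variance is likely to transfer.

The change looks minor by density: 10 log10(5/2) is 4 dB, using octave widths outside the protected band. However, confining sparse random tones to three octaves around a target largely removes listeners' ability to hear it as a separate stream. Co-located thresholds can climb by around 20 dB. Your small release probably reflects having almost no masking to remove, whereas the new masker could allow tens of decibels.

1. Recruit pilot listeners from both groups and express all thresholds relative to their own quiet thresholds. Expect those near quiet to worsen most, which compresses the spread of co-located thresholds.
2. Obtain a first estimate of each new co-located threshold by placing the four tones within a third of an octave of 700 Hz, at the same level and timing. Begin tracks above it, with enough safe headroom for a rise of at least 20 dB. Clipped tracks would understate release.
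3. Interleave broad and narrow ranges at both positions. Include a ten-tone broad masker, which matches the narrow one in tones per octave, to distinguish bandwidth from density.
4. For each person and range, subtract the separated threshold from the co-located one. Flag small releases where thresholds are already near quiet.
5. Take the within-group standard deviation, s, of narrow-range release. Measure it directly, since more uniform thresholds need not mean more uniform release.
6. Choose the smallest group difference worth detecting, d. For 80% power at a two-sided 5% level, you need approximately 16s²/d² listeners per group. Repeat with a larger s to allow for pilot uncertainty.

Support for the 20-dB estimate is thin, and heavy masking does not ensure a spatial benefit, so base the grant on your new measurements.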